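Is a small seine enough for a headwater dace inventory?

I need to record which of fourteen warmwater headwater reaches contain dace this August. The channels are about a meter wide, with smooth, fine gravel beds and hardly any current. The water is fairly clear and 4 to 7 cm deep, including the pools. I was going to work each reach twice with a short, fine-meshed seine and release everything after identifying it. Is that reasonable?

Most people would start with a short seine, and in your channels they would be right.

That habit costs detections where there is room to snorkel and at least a meter or so of visibility. There, an observer often finds open-water minnows two to three times as frequently, and slight haze does not rescue the net because its detection drops as well. But your deepest water is 7 cm. You cannot usefully submerge a mask anywhere, so go ahead and net them.

Mark reaches of 100 to 200 m, make short hauls throughout, and keep the lead line on the gravel. Use the same effort on both August visits, recording clarity, depth, velocity and temperature along with whether you caught dace. Estimate per-visit detection, p, with a simple occupancy model. The chance of missing an occupied reach in two independent visits is (1 − p)², which would be 25% if p were 0.5. With fourteen reaches the estimate will be imprecise, so check its interval and revisit any doubtful blanks.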